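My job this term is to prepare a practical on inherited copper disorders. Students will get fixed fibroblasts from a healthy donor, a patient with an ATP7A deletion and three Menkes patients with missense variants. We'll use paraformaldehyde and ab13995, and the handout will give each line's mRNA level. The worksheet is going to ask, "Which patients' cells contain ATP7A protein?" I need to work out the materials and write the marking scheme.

The tempting marking scheme says that dark cells have no protein, but that could reward a wrong answer. Something like a third of missense lines that don't stain still have a normal band on a Western. I can't let students settle it from the handout, either. An unstained line with normal mRNA might have a normal band, or might skip an exon and have no detectable protein.

That means the materials must include a blot. I'll prepare it beforehand, putting any unstained missense lines next to the healthy donor and the deletion line so that students can see both reference lanes. I'll use 25 µg of lysate in each, with 1:1,000 ab13995 and 1:5,000 anti-GAPDH overnight at 4 °C.

Students will see the slides first. For a dark missense line, full marks at that stage go to "not detected by staining, protein level unknown". Then I'll hand out the blot. A weak band means reduced protein, and a missing band means none detectable. For dark cells with a normal band, I'll mark "protein present, location unresolved" as correct.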